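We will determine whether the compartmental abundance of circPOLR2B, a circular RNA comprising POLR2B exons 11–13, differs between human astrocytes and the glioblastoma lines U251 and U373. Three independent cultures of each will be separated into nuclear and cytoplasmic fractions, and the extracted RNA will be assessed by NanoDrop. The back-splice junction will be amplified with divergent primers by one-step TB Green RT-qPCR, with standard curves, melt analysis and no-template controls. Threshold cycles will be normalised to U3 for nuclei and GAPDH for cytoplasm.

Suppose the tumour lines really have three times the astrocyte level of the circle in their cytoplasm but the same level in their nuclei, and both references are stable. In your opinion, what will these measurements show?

I'll begin with whether the signal tracks the circle. Divergent primers should not amplify ordinary linear POLR2B RNA. Reverse transcriptase can travel around a circle repeatedly, which may inflate apparent copy number, but it acts on the same molecule in every sample, so that factor should cancel between cell types. Melt analysis should reveal substantial extra products.

Next I wonder about mixing between fractions. Circles made from exons are often mostly cytoplasmic, so cytoplasm clinging to nuclei could raise the tumour nuclear signal. If carryover supplied a tenth of the astrocyte nuclear signal, tripling it would give only a 1.2-fold apparent increase. It would need to supply half to produce a doubling, which I would not expect with reasonably washed nuclei. Nuclear leakage would similarly shrink the cytoplasmic difference a little. Measuring both reference RNAs in both fractions would show how clean the separation is.

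I therefore expect the measurements to recover the real pattern. With efficiency near 100%, the GAPDH-normalised cytoplasmic threshold cycle should be about 1.6 cycles lower in U251 and U373 than in astrocytes, corresponding to roughly threefold more circPOLR2B. The U3-normalised nuclear values should be about the same in all three. Because the compartments use different references, these results compare cell types within each compartment and do not give the proportion of the circle residing in each.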